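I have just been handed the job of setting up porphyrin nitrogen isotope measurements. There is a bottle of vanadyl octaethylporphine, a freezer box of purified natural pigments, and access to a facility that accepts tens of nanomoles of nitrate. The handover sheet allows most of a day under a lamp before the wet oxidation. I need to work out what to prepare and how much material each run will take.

My instinct says that a greasy, stable film cannot react with something aqueous unless light breaks it up first. But a low yield from persulfate alone only tells me about the recipe used. With plenty of hydroxide, this standard goes almost entirely to nitrate unaided. Too little base is the probable explanation for failures, which makes sense because persulfate acidifies its own solution.

So my first job is getting the reagent right: 0.5 M NaOH containing 0.05 M recrystallized K2S2O8. I will take one mole of pigment for every four moles of nitrate wanted, with no allowance for poor conversion. Each dry aliquot gets 1 mL, a tight cap, and 55 minutes in the autoclave at 120°C. If blank-corrected nitrate comes up short, I will recheck the base first.

Losing the lamp would also reduce solvent, which carries nitrogen into the blank. Still, the case for doing so is slim beyond pure standards. The freezer samples keep their six hours of irradiation until my own paired aliquots give matching yields and isotope values.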